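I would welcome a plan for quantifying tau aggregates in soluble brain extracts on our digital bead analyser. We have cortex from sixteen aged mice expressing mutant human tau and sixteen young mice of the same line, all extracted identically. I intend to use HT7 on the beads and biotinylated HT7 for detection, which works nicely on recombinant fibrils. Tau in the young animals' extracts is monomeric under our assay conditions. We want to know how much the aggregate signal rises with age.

Your pair is a sensible choice. A sandwich built from one clone misleads when the normal protein is itself an oligomer, since its repeated epitopes can light up control samples. One would then try a detector against a site revealed by unfolding. However, the normal tau in your extracts is monomeric. Once a bead holds its only HT7 site, nothing remains for the detector, so you can proceed in the usual way.

1. Bring the extracts to the same total protein concentration, and give them the same number of freeze-thaw cycles.

2. Dilute a pool from each age group serially, and pick a dilution at which the aged pool responds proportionally within the instrument's range.

3. As starting conditions, capture for 30 minutes at 30°C, add 0.3 µg/mL biotinylated HT7 for ten minutes, and finish with 150 pM streptavidin-β-galactosidase for ten minutes. Wash after each incubation. Tune the concentrations for signal-to-blank ratio and dynamic range.

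4. Put buffer blanks, fresh tau monomer and recombinant fibrils on every plate. Use the fibrils only to show that the run worked, because their size and structure vary between batches.

5. For a reproducible calibrator, attach PEG-spaced HT7 epitope peptide to 15 nm carboxylated silica particles with EDC and sulfo-NHS. Fit a four-parameter logistic curve weighted by 1/y². Read the detection limit from the curve at the blank mean plus 2.5 standard deviations.

6. Measure all animals in duplicate, mixing ages across plates. Compare particle equivalents per milligram of protein, treating each mouse as one observation.

7. Retest extreme samples on beads carrying an irrelevant antibody of the same isotype to look for interference.

8. Verify aggregates in a few extracts by HT7 pull-down and super-resolution imaging with labelled HT7, using denatured monomer as the reference.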